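How can a preparation pass its quality check and still have lost something? Spores of microsporidia, parasites of worms, can come out of the freezer able to infect their usual host but unable to infect a marginal one. Storage probably weakens them, though whether cold or time is responsible remains unknown.

The broader point is that some surviving activity does not prove that all of it survived. Food science offers a chance to apply this.

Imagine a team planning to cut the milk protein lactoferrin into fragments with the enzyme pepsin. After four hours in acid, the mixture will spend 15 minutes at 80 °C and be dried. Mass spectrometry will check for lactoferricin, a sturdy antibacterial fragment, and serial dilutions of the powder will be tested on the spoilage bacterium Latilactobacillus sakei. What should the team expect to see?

Here again, a routine temperature treatment comes before the test, and the quality check looks at what is most likely to endure it. Finding lactoferricin is like infecting the easy host: it says little about anything more delicate. The team should expect a result that undersells the mixture, perhaps enough to get it rejected.

The usual heating to stop pepsin can make a lactoferrin digest about twenty times less antibacterial than stopping it by raising the pH. Larger fragments, or peptides working together, may be the casualties, though that is unproven and the size of the loss may differ between strains.

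The team should replace the heating with 1 M sodium hydroxide, stirred in gradually until the pH is stable at 8.0. They should then freeze-dry and test the whole mixture, and retest any rejected heated candidate this way.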